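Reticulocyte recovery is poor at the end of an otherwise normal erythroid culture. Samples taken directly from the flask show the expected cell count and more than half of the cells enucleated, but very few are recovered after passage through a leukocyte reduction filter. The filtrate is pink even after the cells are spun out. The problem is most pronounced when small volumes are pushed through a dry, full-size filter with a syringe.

The filtration is most likely lysing your reticulocytes, with further losses inside an oversized filter. Cultured reticulocytes are fragile, and syringe pressure through dry fibres can rupture them, releasing the hemoglobin that colours the supernatant. Phenol red can look similar, so compare against spun, unfiltered sample in the same buffer, ideally by absorbance at 414 nm.

For the next run, I'd make these changes:

1. Prime the filter completely with room-temperature PBS containing 0.5% albumin, clearing the air and keeping it wet. This opens the whole bed to flow and reduces sticking.
2. Let it run by gravity, using an open syringe barrel or a bag about 20 to 30 cm above the filter. Don't use the plunger or push air through at the end.
3. Use a small pediatric or syringe-format leukocyte filter, or pool flasks. A full-size unit holds tens of millilitres, so a small sample may barely emerge.
4. Load a clump-free suspension, starting at about 5 million cells/mL. Free nuclei and DNA can clog the bed, so pass visibly clumpy samples through a 40 µm strainer first.
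5. Rinse with at least three filter volumes of buffer, collecting fractions, since many cells emerge in the rinse. Pellet at 400 g for 10 minutes and resuspend gently.

To separate the causes, count enucleated cells and check supernatant hemoglobin in the input and each fraction. Free hemoglobin indicates lysis, cells appearing late indicate hold-up, and missing cells with a clear supernatant indicate retention. Recovery of around 30 to 60% with high purity is a reasonable target.

If retention remains high, harvest a day or two later, when the reticulocytes are more deformable. For very small samples, sorting CD235a-positive, Hoechst-negative cells at low pressure is often the better option. A Percoll gradient also works, though with lower purity.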